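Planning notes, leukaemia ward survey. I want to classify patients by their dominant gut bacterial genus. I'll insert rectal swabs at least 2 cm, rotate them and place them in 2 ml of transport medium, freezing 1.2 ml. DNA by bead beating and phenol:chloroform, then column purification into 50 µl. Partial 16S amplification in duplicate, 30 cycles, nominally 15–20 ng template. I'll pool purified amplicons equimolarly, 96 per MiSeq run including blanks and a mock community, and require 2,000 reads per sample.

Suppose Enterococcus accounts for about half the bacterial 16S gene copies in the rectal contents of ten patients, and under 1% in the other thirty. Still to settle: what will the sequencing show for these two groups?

The first place you could lose the signal is the swab, which collects a small, variable amount, some of it human. Freezing 1.2 of the 2 ml keeps 60% of what is released, and phenol extraction and the column lose more. These losses mostly reduce the total without changing the proportions. Even if only 1% of a 15 ng input were bacterial, you would have very roughly 100,000 copies of 16S, which is ample for 30 cycles. Equimolar pooling then evens out yields, and 96 libraries on a MiSeq should typically receive tens of thousands of reads each or more. A nearly empty swab could fail or resemble your blanks, but that should be an occasional exclusion.

Selective loss matters more, because Enterococcus has a tough wall and could be left behind in unlysed cells. Bead beating addresses this, and your mock community will check it if it contains whole cells. Primer preferences can add some bias, although common 16S primers amplify Enterococcus well. A combined twofold bias either way would turn 50% into about 33% or 67%, and 1% into at most 2%. Erasing the separation would take a far larger difference between samples than these steps plausibly produce. Since your premise is already in gene copies, operon number needs no correction.

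Finally, Enterococcus could multiply in transport medium, but rising from under 1% to dominance would take around six doublings relative to everything else. That is unlikely with prompt chilling and freezing.

You should see two clearly separated groups. The ten patients should show Enterococcus at roughly 35–65% of reads, usually as the top genus, while the other thirty should show about 1% or less, with other genera leading. Classify by the most abundant genus or a preset threshold such as 30%, since a 50% cutoff would split your ten arbitrarily.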